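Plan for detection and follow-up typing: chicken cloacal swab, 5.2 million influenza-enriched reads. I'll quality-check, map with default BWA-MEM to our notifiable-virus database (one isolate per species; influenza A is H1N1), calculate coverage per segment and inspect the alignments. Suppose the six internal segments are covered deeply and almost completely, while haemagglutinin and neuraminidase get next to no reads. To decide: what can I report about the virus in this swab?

Report influenza A virus detected, with subtype and pathogenicity undetermined. Do not report H1N1, and do not exclude H5 or H7.

The internal segments are conserved across subtypes, so their deep coverage establishes detection. Haemagglutinin and neuraminidase differ too much between subtypes for default BWA-MEM to map them to this reference. With so much viral sequence present, the two gaps point to a non-H1, non-N1 virus whose surface genes are probably among the unmapped reads.

Assemble those reads or remap against all HA and NA subtypes, then examine the HA cleavage site. Notify the veterinary authority promptly and arrange H5/H7 RT-PCR without waiting for the reanalysis.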